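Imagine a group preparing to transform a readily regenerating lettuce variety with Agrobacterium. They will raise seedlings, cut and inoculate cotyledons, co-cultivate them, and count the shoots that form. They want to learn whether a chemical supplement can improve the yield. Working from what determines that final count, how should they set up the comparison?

The count depends on the seedling's condition, then co-cultivation, then induction. Dosing the last two stages therefore leaves the first untested. In Chinese cabbage L68 with GV3101 and no selection, 50 µM tenoxicam gives about 40% more shoots when supplied at germination, and none extra at either later stage. For lettuce, that is a possibility to check. Germinate on supplement or solvent, withdraw both, and inoculate identically, tuning auxin on inoculated explants. Since useful yield equals total shoots times the fraction that are independent transgenics, keep the supplement if that product rises.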